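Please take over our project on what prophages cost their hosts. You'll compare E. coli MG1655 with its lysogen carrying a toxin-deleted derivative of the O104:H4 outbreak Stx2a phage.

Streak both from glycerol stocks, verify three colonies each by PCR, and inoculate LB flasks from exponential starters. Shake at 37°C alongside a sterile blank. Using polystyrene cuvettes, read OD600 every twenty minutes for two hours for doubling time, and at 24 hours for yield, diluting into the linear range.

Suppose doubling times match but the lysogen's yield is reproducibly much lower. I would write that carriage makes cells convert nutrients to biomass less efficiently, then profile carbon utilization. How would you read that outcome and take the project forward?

Our yield measurement is scattered light at one late time, so we need to work out what connects it to nutrient conversion. The blank handles medium and cuvette background, and dilution handles detector nonlinearity. Three verified colonies make a stray clone unlikely. None of this ensures that a gram of each strain gives the same OD600.

That assumption could fail in stationary phase. A prophage can alter cell size, shape or surface properties, and cells that clump, settle or stick to the flask can read low with no loss of biomass. Matching doubling times offer little reassurance, because a constant scattering difference disappears from a growth rate, and a late change would fall outside our first two hours.

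We also have twenty-two unobserved hours. The lysogen might reach the same peak and then lose cells. Deleting the toxin leaves induction and lysis functions intact, and Stx2 phages can induce spontaneously. Immunity prevents reinfection from killing lysogens, but it does not protect a cell whose own prophage induces. Equal early growth argues against heavy lysis then, while saying little about later. Biomass made and destroyed would look just like biomass never made.

A metabolic cost remains plausible, since cells in LB switch substrates as they grow. But carbon profiling would not settle the matter, because lysis could depress both turbidity and dye reduction, mimicking poor substrate use.

I would report a lower 24-hour OD, and I am confident that claiming lower efficiency would be premature, though unsure which mechanism will win. Before profiling, we should repeat with two additions. First, measure washed dry mass per culture volume, recovering clumps and wall growth, to test whether the deficit is real. Second, sample through stationary phase for OD and extracellular phage DNA to look for lysis. Carbon profiling becomes worthwhile if a true mass deficit remains without substantial lysis.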